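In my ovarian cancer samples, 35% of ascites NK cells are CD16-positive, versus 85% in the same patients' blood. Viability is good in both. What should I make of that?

This is probably real, and it fits the well-described phenotype of NK cells in ovarian cancer ascites. Your blood value is normal.

The likeliest explanation is enrichment of CD56-bright or tissue-resident-like NK cells, which naturally carry little CD16. CD56-dim cells may also have lost it through activation-induced ADAM17 shedding or TGF-beta exposure, and both processes often coexist.

Start by replotting CD56 against CD16 on live, CD3-negative, CD14-negative lymphocytes. Because CD56 can rise in ascites, add NKG2A, CD57, KIRs, CD49a and CD103 next time. Mostly NKG2A-positive, CD57-negative cells, especially with residency markers, suggest a population shift. Low CD16 on CD57-positive or KIR-positive cells suggests receptor loss.

Good viability does not exclude a handling effect, so stain both samples fresh, after the same delay and thorough washing. Immune complexes can reduce binding of clone 3G8, which makes a comparison with B73.1 worthwhile.

To test whether the fluid drives the loss, culture blood NK cells in 50% cell-free autologous ascites for 24 to 72 hours, with and without an ADAM17 inhibitor or TGF-beta blockade. Rescue by either points to the mechanism. Freeze spare supernatant now for this purpose.

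These cells may well mediate weaker antibody-dependent killing, but confirm that with antibody-coated targets before drawing a functional conclusion.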